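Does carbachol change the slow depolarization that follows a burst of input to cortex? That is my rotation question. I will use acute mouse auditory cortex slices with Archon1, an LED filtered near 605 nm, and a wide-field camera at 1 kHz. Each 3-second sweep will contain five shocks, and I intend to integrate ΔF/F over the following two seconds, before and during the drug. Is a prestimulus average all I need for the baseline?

No, because your integral would include any slide in the baseline. Archon1 cortical slices can dim by 4–5% in 3 seconds under this sort of lighting, while burst responses average roughly 2%. That is not true of every rig, so measure yours, whatever you have read about photostability in single cells under lasers.

Alongside each stimulated sweep S, take two shock-free sweeps, B and C, with identical field, illumination and length. Take fresh ones in carbachol, since you cannot assume the drift stays constant. Note B's starting brightness and its loss in counts and percent. Divide each sweep by its own starting value, then integrate S − B over your window. Integrate C − B over the same window to estimate the correction error.

That estimate omits slow indicator decay and stimulus-evoked optical changes in the tissue, and a flat result can still hide a small depolarization. If the carbachol difference is much larger than the error in both conditions, keep the protocol. Otherwise, get an electrical recording before claiming cholinergic modulation.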